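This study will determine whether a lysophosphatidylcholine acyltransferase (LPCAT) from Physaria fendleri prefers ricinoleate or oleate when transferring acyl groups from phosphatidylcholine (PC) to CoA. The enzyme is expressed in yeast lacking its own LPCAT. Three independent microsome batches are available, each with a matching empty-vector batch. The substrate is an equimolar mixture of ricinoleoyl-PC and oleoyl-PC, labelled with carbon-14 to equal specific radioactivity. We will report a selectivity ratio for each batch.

**Primary outcome.** Transfer will be measured as acyl-CoA plus free fatty acid. Yeast thioesterases hydrolyse ricinoleoyl-CoA around five times faster than oleoyl-CoA, and bovine serum albumin (BSA) effectively protects only oleoyl-CoA. Even with an unlabelled acyl-CoA trap, nearly all released ricinoleate becomes free acid. Acyl-CoA alone could therefore indicate a preference for oleate when ricinoleate is leaving several times faster.

**Stability.** We will first incubate each acyl-CoA with empty-vector microsomes at the assay's BSA concentration and measure its hydrolysis.

**Reaction.** Freeze-dried microsomes, about 40 µg protein, will receive 9 nmol labelled PC. We will add 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2, and incubate for one hour at 30 °C.

**Controls.** Each batch will have an empty-vector reaction and a reaction containing dithionitrobenzoic acid (DTNB) in excess over all free thiols. DTNB scavenges CoA. Leaving CoA out is no substitute, since CoA regenerated from the trap sustains roughly half the release.

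**Fractions.** After extraction with acetic acid and chloroform/methanol, both phases and the denatured BSA will be retained. Free acids in the chloroform will be resolved by thin-layer chromatography and counted individually. The aqueous phase and protein, which carries most of the acyl-CoA, will be washed three times with chloroform, saponified, acidified and extracted. Those fatty acids will also be separated and counted.

**Calculation.** For each acyl group, transfer = (acyl-CoA dpm + free acid dpm − control dpm) / specific radioactivity. The control is the empty-vector sum of both fractions. Selectivity is ricinoleate transfer divided by oleate transfer.

**Interpretation.** We will attribute release to the CoA route only if DTNB reduces both products to traces. Persistent free acid will prompt a check for phospholipase activity. The ricinoleoyl-CoA intermediate will be described as inferred, because its support comes from CoA dependence and the stability test.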